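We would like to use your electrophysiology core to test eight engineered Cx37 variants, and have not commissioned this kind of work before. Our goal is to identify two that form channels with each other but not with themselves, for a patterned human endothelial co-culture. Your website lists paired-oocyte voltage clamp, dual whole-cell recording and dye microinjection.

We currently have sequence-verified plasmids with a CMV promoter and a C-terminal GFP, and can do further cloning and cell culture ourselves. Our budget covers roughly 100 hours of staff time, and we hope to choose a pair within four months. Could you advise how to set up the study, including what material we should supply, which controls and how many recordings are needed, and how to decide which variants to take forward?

We recommend dual whole-cell recording in Neuro-2a cells, which have little endogenous coupling and suit your CMV plasmids. Oocytes would require recloning, and an engineered connexin can couple with itself there without detectably doing so in mammalian cells, so you could discard a usable variant. Whether this applies to Cx37 is uncertain, so let mammalian recordings decide what to drop or redesign. Dye injection can miss Cx37 coupling.

Please supply each variant and wild-type Cx37 in both IRES-GFP and IRES-mCherry vectors, untagged, with about 50 µg of each endotoxin-free plasmid. Two colours let us identify mixed pairs. Meanwhile, image your existing fusions and deprioritise any trapped inside cells, but keep those merely lacking homotypic plaques.

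Allow month one for cloning. At roughly 1.5 usable recordings per hour, we would spend 30 hours on homotypic tests (five or six pairs each), 25 screening combinations of variants that stay uncoupled, and 30 bringing the best combination and its two homotypic controls to about 20 pairs each. The remainder covers analysis and interleaved wild-type and empty-vector controls. If more than four variants survive, prioritise combinations by design.

Agree criteria beforehand, for example most mixed pairs exceeding 2 nS, with homotypic coupling indistinguishable from background. If none qualifies, retest the best at lower expression.

Reserve month four for your endothelial cells. Their native Cx37, Cx40 and Cx43 could bypass or dock with your variants, so start planning knockouts now. Consider inducible expression too, because Cx37 can slow proliferation.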